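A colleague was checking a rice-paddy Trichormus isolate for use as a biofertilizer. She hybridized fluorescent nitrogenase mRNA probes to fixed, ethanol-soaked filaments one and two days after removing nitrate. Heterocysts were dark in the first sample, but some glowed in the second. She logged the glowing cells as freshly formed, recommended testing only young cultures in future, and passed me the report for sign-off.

I asked her to rescore before dropping late samples. Glowing does not establish youth. In Anabaena, heterocysts can become undetectable around day one and label again when older, probably as their envelopes grow leaky. Her isolate might do likewise, though that needs checking.

She should hide the probe channel, mark low-pigment, thick-walled cells as mature, and then count how many of those label. Next she should sample from about 16 hours through at least 48, continuing past any blank, with a ribosomal RNA probe alongside to show when the cells are accessible.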